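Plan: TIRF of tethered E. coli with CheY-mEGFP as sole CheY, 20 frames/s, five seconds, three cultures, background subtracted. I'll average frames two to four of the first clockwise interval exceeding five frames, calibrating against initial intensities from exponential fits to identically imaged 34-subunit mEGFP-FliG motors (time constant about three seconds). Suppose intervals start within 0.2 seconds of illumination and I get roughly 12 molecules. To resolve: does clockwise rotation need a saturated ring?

The reference is extrapolated to time zero, whereas CheY is read slightly later, so bleaching could cause an undercount. By how much? Frames two to four centre about 0.125 seconds into the interval, at most about 0.33 seconds after illumination begins. With a three-second time constant, the loss is roughly 4 to 10%, and exchange with unbleached CheY would reduce it.

Correction takes 12 to about 13. Hiding a full ring would require losing about two thirds of the signal, which takes over three seconds.

Clockwise rotation therefore does not need a saturated ring. Roughly 12 or 13 bound CheY molecules suffice on average, against at least 34 sites.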